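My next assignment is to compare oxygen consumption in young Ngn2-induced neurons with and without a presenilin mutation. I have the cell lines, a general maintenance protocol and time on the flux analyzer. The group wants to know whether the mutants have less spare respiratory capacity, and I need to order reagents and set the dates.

I'll put every line on B-27 minus antioxidants from day 5 and treat that as my main condition, since the usual antioxidant-rich feed can make mutant spare capacity look normal. I'll compare the ratio of maximal to basal respiration on days 12 and 20. With miR-9/9* and miR-124 added, the loss may be visible at the first date, but with Ngn2 alone I may have to wait for the second. Results differ among labs, so I'll verify the effect in a pilot that includes complete B-27 wells.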